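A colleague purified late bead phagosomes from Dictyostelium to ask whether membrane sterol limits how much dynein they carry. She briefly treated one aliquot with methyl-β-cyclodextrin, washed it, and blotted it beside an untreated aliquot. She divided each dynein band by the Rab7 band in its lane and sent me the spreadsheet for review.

Most people would reach for Rab7 first, but the treatment may remove it. On macrophage late phagosomes, cholesterol extraction strips roughly half the Rab7 and flotillin, while dynein remains attached and becomes less clustered. The ratio then doubles (1/0.5) with no motor gained, and transport can falter with none lost.

She should rerun the blot with equal bead numbers, using optical density at 600 nm and a bead standard curve, and report each protein separately. Findings vary among labs, so she needs to establish what her amoeba phagosomes actually retain.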